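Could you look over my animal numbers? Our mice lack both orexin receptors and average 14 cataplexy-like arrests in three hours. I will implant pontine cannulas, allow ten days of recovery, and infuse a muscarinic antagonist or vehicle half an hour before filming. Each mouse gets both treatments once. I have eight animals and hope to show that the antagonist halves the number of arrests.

A quick calculation would call eight mice ample, and you could then mistake an uninformative result for an inactive drug. Pontine cannulation plus a recent vehicle infusion can remove about 95% of arrests, leaving almost nothing to suppress.

Plan on 0.7 arrests per vehicle session, check 0.28 and 1.4 too, and expect about half or more of sessions to be empty. For 80% power at two-sided 5%, use n = 7.85 × [1/m + 1/(Rm)] / (ln R)², where m is each mouse's total expected vehicle count and R is the rate ratio. Your halving needs about 70 mice.

The evidence for this drop is limited, so first record pilot animals before surgery, after recovery without infusion, and after vehicle. Try raising the vehicle rate through habituation, longer recovery or remote infusion, all unproven. Then recalculate by negative binomial simulation from the pilot counts.

If the study becomes feasible, randomize treatment order, space sessions four or five days apart, and compare drug with vehicle within mice. Report preoperative counts alongside.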